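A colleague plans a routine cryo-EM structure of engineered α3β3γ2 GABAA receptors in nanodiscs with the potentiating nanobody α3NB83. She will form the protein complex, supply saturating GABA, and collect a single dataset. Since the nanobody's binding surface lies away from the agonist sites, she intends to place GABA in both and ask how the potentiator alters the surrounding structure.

An agonist pocket can look closed in a map, with a backbone closely matching a GABA-bound structure, and still contain no visible GABA. This happens at one of the two pockets when α3NB83 meets this receptor before 200 µM GABA does. Neither saturation nor an uncovered site therefore justifies her second ligand.

My main request is that she reverse the mixing: incubate with 200 µM GABA, then supply 5 to 7 µM nanobody. The complex still forms, and agonist density appears at both sites.

She should then trace all nanobody contacts, however slight, and look hardest at the pocket of the β subunit it touches. A contour showing strong GABA at one site should be applied unchanged to the other. If nothing appears, she should write "no visible density", since low occupancy remains possible. Early closure that keeps GABA out is the likely cause of the effect, but poorly resolved ligand has not been excluded.

I would approve the plan with GABA added first and each ligand justified by its own density.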